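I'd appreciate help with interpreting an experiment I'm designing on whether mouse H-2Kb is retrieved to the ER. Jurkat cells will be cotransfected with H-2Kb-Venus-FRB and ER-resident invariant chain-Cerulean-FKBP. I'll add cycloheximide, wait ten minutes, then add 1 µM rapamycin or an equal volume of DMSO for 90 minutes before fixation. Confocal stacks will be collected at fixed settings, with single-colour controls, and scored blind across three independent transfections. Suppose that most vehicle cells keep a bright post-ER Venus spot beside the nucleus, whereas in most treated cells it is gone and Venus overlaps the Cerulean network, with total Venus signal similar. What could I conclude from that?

Let's start with what else each ingredient does. DMSO, cycloheximide, transfection and fixation are shared, as is any direct affinity of invariant chain for class I, so none readily explains a difference between the arms. Cycloheximide also makes new synthesis an unlikely source of the ER signal, though it may reduce peptide supply and so favour retrieval of poorly loaded molecules. Our single-colour controls cover Cerulean bleeding into Venus.

Rapamycin is the ingredient that differs. It inhibits mTOR and binds endogenous FKBP12, so could it disperse the spot without using our anchor? It would have to empty that compartment into an ER-like pattern in most cells within 90 minutes. Its usual effects on translation and autophagy don't do that, and it isn't known to collapse the Golgi as brefeldin A does. Translation is already blocked, and similar total Venus argues against wholesale degradation. We can regard this as unlikely, and confirm it with an anchor lacking FKBP and a Golgi stain.

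We should also ask where the spot went. Trapping molecules already in the ER cuts off its supply, so it might drain forwards instead of returning. That would put its fluorescence at the surface or in endosomes, whereas we see an ER pattern with the total conserved. For a bright spot holding an appreciable share of the signal, return is the better explanation. Because Jurkat cytoplasm is thin, a surface H-2Kb stain would help confirm that distinction.

We could therefore reasonably conclude that tagged H-2Kb in the post-ER pool returns to the ER within 90 minutes, where the anchor captures it. The vehicle spot is then a steady-state pool of cycling protein. That supports retrieval under these expression and cycloheximide conditions, without establishing its rate, its machinery, the exact compartment it returns from, or that every H-2Kb molecule takes this route.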